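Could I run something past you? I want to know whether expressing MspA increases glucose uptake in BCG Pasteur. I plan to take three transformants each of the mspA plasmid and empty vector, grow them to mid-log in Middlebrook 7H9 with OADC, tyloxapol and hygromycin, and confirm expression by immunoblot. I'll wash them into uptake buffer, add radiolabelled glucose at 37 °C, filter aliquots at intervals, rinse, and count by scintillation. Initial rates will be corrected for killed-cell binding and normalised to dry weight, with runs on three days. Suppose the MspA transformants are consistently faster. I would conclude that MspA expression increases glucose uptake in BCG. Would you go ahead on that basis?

Let's follow the label from the tube to the filter and see whether MspA cells could give steeper slopes without taking up glucose faster. Extra surface binding is one route, but we subtract killed-cell counts, and rapid sticking would mostly shift the intercept. Differences in clumping could distort optical density or colony counts, but we normalise to dry weight.

The medium deserves a closer look, because OADC contains unlabelled glucose, and killed cells would not reveal dilution of the tracer. However, we wash both groups into uptake buffer. To create the result, carryover would have to be consistently greater in the vector controls across transformants and days, which seems unlikely. Tyloxapol and hygromycin may affect the envelope or physiology, but both groups receive them and carry the resistance marker. A chance envelope mutation, such as loss of surface lipids, is also unlikely to track the plasmid across three transformants each.

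That leaves what happens after entry. Filters count retained label, so we miss any released as carbon dioxide, but initial rates limit that loss. MspA might also improve nutrition generally, leaving cells with more active transport or glucose phosphorylation. Neither the immunoblot nor the empty vector would distinguish this from glucose passing through the pore. That would matter if we claimed a route of entry or a permeability coefficient. Our claim is only that expression increases uptake, which holds in either case and is physically plausible for a water-filled channel in a poorly permeable outer membrane.

I would go ahead as planned. If the MspA transformants are consistently faster, I am fairly confident that the risk of an artefact is small and that your conclusion holds for the conditions tested.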